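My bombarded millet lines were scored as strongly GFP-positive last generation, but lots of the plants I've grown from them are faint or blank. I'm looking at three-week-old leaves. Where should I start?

Start by looking at root tips and the youngest emerging leaf, beside a wild-type plant and a known bright one at the same settings. GFP is often hard to see in three-week-old leaves, especially if last generation was scored in grain or young seedlings. Then run transgene PCR, with an endogenous control, on about a dozen faint or blank plants and a few bright siblings.

Those checks separate the three likely causes, which can occur together:

1. The leaves are hiding the signal. Chlorophyll masks GFP, and expanded cells have relatively little cytoplasm. If the roots glow, try a GFP band-pass emission filter to exclude red fluorescence, and score young tissue in future. Check that your promoter is expected to be active in leaves, too.

2. The transgene is segregating. A bright parent can be hemizygous, so selfing gives a quarter nulls at one locus, and a chimeric T0 can give more. These plants will be blank throughout and PCR-negative. Keep the positives and look for parents whose 20 to 30 tested offspring all fluoresce.

3. The transgene has been silenced. This is common with multicopy bombarded inserts and can appear as they become homozygous. Suspect it when plants are PCR-positive but dark even in the tissue that glowed last time, although a broken copy segregating from the working one looks similar. The practical fix for both is to breed from stably bright, preferably low-copy families.

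For the fairest comparison, germinate 30 to 40 leftover seeds per parent and score them at the stage and settings used last time, then again at three weeks. Keep the families separate, since pooling hides the pattern. If you need expression in older leaves, RT-qPCR or a GFP western will show whether it persists there.

If the earlier scores were on grain, record each seed's endosperm and seedling separately, and select on the seedling. In bombarded wheat, bright endosperm can give dark seedlings even with a constitutive promoter, occasionally across a whole event. Millet may or may not do the same.

Hold on to the faint plants until you have the PCR results. If a whole line has gone silent, go back to earlier seed or another independent event.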